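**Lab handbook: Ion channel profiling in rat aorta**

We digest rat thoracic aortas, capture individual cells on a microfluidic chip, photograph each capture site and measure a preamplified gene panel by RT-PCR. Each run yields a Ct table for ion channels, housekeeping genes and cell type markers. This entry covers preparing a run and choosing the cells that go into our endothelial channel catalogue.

Judge Myh11 by its level. Aorta is rich in smooth muscle, and preamplification can reveal traces of Myh11 in every endothelial cell, so requiring its absence can empty the catalogue. The evidence is limited and comes from mice, so check the pattern in rats at step 5.

1. Include smooth muscle cells from the same aortas, because they show what full Myh11 expression looks like.
2. Choose intron-spanning assays, since genomic DNA in lysates can otherwise make all cell types positive.
3. Retain photographed singlets expressing Gapdh and Hprt, to remove empty sites, visible clumps and failed reactions.
4. Convert Ct to expression with 2^(LoD − Ct), so that levels can be compared. The detection limit, LoD, is typically 24. Enter zero for undetected reactions.
5. Plot every foreign marker in candidates and reference cells before excluding by lineage. Weak signal in nearly all candidates needs a threshold, whereas a few at reference strength are probably contaminants or doublets.
6. If weak Myh11 is widespread, start with cutoff = (candidate median Ct + smooth muscle median Ct)/2, provided it lies in a clear gap. No universal value is established. Keep Cdh5-positive cells with Myh11 undetected or at a Ct above the cutoff, and label overlapping cells ambiguous.
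7. Confirm identity with other genes, because low Myh11 alone proves neither a doublet nor a mesenchymal transition. Expect Adgrf5 and Adgrl4, with little or no Lgr6 or Mrgprf, after verifying that these markers separate the lineages in rats. Strong expression of both pairs suggests a doublet.
8. Exclude on any detection of markers without widespread background, such as Ptprc, since their presence remains informative.
9. Tally losses by marker and condition, and investigate any rule that removes most cells. Rerun with the cutoff moved one or two cycles, and distrust channels that track residual Myh11, since their RNA may come from smooth muscle.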